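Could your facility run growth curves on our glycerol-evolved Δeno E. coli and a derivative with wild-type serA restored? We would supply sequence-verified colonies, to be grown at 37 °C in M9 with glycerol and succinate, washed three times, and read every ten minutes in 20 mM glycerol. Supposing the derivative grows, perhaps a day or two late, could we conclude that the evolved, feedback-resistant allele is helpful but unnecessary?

Between your sequencing and our first reading, the disabled strain would divide many times beside a food it could exploit better with one more mutation. Under such conditions, rare cells that shed a disadvantage can become common. Cloners meet something similar when a plasmid encoding a bacterial antiviral defence comes back broken, possibly because intact copies harm the host.

Here the disadvantage is feedback inhibition of SerA, which several different substitutions can remove. Your derivative keeps all its other adaptations, so those mutants would be ready to grow on glycerol, and washing would leave them in the pellet. Late growth could therefore make a necessary change look optional.

We couldn't draw your conclusion, because a glycerol-containing preculture probably builds up suppressors before the run begins. Please let us use xylose with 40 mM succinate for both strains, taking 5 to 10 mM xylose as a first guess. In this background that keeps revertants from escaping for over five days, although nobody has established why. Send eight separate revertant colonies, and we'll follow each for at least five days. Sequence all of serA from anything that grows, and the genome if serA is unchanged. Only uniform growth without new mutations would support calling the allele unnecessary.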